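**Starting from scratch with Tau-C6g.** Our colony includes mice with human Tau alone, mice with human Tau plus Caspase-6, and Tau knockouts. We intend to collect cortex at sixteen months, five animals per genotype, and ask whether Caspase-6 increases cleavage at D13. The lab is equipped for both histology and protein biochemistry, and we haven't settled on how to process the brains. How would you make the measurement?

**Best answer:** You need to pick out one newly exposed protein end among thousands of other proteins. A probe for so small a feature can err both ways, by accepting something else or by missing the real thing, so choose a format in which you can check each.

For Tau-C6g, paraffin staining errs towards false positives. At 1:100 after pH 9 retrieval, it labels mouse brain with no epitope present, through an unknown target. You could end up comparing genotypes on a signal unrelated to cleavage.

Freeze the cortex, extract it in RIPA with protease and phosphatase inhibitors, and blot about 20 µg after SDS-PAGE. As a standard, cut about 200 ng of recombinant human Tau with 330 ng of active Caspase-6 for one and four hours at 37°C. Your evidence would be a Tau-sized band, absent from knockouts and undigested Tau, and stronger with Caspase-6 than with Tau alone.

Also digest 100 µg of heat-cleared, acetone-precipitated lysate containing human Tau. Loss of Tau12 signal while total Tau persists supports cleavage in that control, yet Tau-C6g can still miss it. Masking by modifications is one untested explanation. Treat missing bands in your mice as inconclusive, above all when this digested brain lane is also empty.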